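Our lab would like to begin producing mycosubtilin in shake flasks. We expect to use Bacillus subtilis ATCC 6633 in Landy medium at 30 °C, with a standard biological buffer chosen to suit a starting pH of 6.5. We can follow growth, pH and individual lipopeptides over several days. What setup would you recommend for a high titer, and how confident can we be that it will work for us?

Use 100 mM MOPS, or 20.9 g/L of the free acid, and adjust the medium to pH 6.5. Choosing by pKa would lead you to MES, which at the same concentration gives only a sixth or so of the mycosubtilin. That reagent curbs production even with pH under control. Accept close to a unit of drift with MOPS, and follow both mycosubtilin and surfactin past 48 hours to time your harvest.

Is it sure to work? For the strain, medium and conditions you describe, the advantage is established and you should expect it, although it guarantees no particular titer. How far it carries over to other strains, media, starting pH values, concentrations or reagent lots is still uncertain.

If you change systems or want to use MES, grow replicates from pH 6.5 in each buffer at 100 mM and in unbuffered medium. Record pH, biomass and each lipopeptide for 72 hours or longer. MES earns a place only by at least equaling both others in peak titer and yield per biomass. For your present plan, go with MOPS.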